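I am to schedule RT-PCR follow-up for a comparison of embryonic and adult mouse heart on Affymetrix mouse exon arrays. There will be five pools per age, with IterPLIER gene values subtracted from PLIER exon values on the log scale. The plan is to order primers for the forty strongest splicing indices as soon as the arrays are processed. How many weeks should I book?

That depends on whether those forty are worth testing. The ranking assumes that two differently calculated quantities follow the same background change equally. If the correcting one reacts more, I end up ranking its overreaction. I remember the yeast repair assay whose telomere-bearing control plasmid falters in Pif1 mutants, probably through poor establishment, making repair look better than it is.

My control is the gene value, and plenty of genes change as a heart matures. With human samples, IterPLIER overshoots PLIER's exon changes, so rising genes seem to lose exons and falling genes seem to gain them. I can only suspect this for mouse, but I could spend weeks amplifying ordinary expression changes.

I'll put an analysis day ahead of the primer order. I'll run RMA for exons and for genes, then plot index against gene fold change for each pipeline. A negative trend in the original would implicate the mismatch, and the RMA plot should be level. If it is, I'll choose candidates from that list and book bench time for them.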